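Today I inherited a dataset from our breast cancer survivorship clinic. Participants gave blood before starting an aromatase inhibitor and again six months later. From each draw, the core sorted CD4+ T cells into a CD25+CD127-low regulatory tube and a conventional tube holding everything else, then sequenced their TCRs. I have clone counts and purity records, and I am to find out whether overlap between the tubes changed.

The meaning of CD25 and CD127 staining depends on where the cells came from. Within a breast tumor, cells positive for both can carry an activated Treg program, including FOXP3 and CCR8, and share many Treg clones. Putting them in the conventional tube can then exaggerate overlap. My samples are all blood draws, however, and circulating double-positive cells are mostly conventional memory or activated cells. The core's two tubes suit the question, and I will use them as sorted.

For every draw, I will convert counts to frequencies, p in the regulatory tube and q in the conventional tube, and compute Morisita–Horn similarity as 2Σ(pq)/(Σp² + Σq²). Then I will subtract each participant's baseline value from the six-month value and examine those paired differences.

Before interpreting a change, I will check that cell yields and purities were comparable between visits. A slightly dirtier second sort could carry abundant clones into the wrong tube and mimic increased sharing.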